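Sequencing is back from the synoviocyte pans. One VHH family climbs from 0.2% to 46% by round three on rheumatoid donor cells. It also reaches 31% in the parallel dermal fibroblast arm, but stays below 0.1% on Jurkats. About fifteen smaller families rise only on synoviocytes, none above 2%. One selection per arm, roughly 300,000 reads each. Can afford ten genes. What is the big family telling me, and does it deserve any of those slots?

The big family most likely recognizes something abundant that fibroblasts share, either a surface protein or, if you panned attached cells, the matrix they deposit. Its absence on Jurkats argues against a simple growth advantage or general stickiness. However, Jurkats grow in suspension and make little matrix, so that arm can't exclude binding to matrix, adsorbed serum protein or plastic. Matrix is more likely if the library was raised against tissue membranes, which can carry it along. With one selection per arm, 46% versus 31% is no evidence of synoviocyte preference.

I'd give it one slot, as a possible positive control and fibroblast marker, and spend nine on the smaller families. Their low frequencies aren't worrying, since 1% is about 3,000 reads and the dominant family squeezes everything else down.

Rank those by steady enrichment across rounds, the ratio to the dermal arm, and whether several related variants rise together. Order the most abundant intact sequence from each, keeping the CDR3s diverse. Expect some to bind dermal cells anyway, because a rare clone can be lost from one arm by chance in round one.

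Before ordering, pick and sequence a plate of round three colonies. You will almost certainly recover the big family, freeing its slot, and probably a few smaller ones. Others can be rescued by PCR with CDR3-specific primers.

Then test by flow on live synoviocytes from several donors, dermal fibroblasts and Jurkats, detaching with EDTA to preserve epitopes. If the big family stains both fibroblast types, it's probably a shared surface binder. If staining is weak or absent, run an ELISA on serum-coated wells and on synoviocyte matrix decellularized without enzymes, since collagen alone lacks most matrix antigens. Include osteoarthritic or normal synoviocytes if you want disease specificity. Should nothing prove selective, repeat from round one in duplicate with dermal depletion, adding the big family as soluble VHH to mask its epitope. If it bound matrix, also subtract on synoviocyte matrix in every round, including the first, and check that recovery on cells overtakes recovery on matrix.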